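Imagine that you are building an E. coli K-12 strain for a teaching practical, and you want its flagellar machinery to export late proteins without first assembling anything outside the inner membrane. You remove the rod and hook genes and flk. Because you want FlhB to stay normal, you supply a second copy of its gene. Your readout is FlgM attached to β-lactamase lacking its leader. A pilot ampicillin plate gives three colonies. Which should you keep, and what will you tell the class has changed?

You cannot choose yet, because ampicillin only tells you that the enzyme reached the periplasm. Your spare flhB hides the common recessive mutants, so rare routes now matter. Certain secY changes, called prl alleles, let Sec carry proteins that have no signal peptide. Be prepared to lose about half your candidates this way, all with perfect reporter sequences. That estimate rests on limited Salmonella evidence, so count the classes in your own strain.

Start by enlarging the collection. Grow ten or more separate cultures with the spare flhB expressed, and spread about a billion cells from each. Try 15 micrograms of ampicillin per milliliter in bile-salt agar, adjusting against your parent. Replica-plate to clear the background, and save small colonies along with big ones.

Now comes the test that matters most. Knock out fliP in a copy of every candidate. Anything still resistant is bypassing the flagellum, so inspect secY, and look for a deletion that attaches the upstream flgA signal peptide to the reporter. Linkage to markers near secY, flhBAE and fliE–fliR will also sort them quickly.

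What about those that become sensitive? You might expect a new regulator, but look first at the pore genes, fliQ, fliP and fliR. We think a slightly faulty pore delays FliK long enough for it to act on FlhB, although that delay is an inference. Delete fliK in one derivative and put flk back in another. Both should lose late export, whereas a mutant missing FlhB's cleaved domain can do without FliK. Notice that needing the ruler does not mean there is anything to measure.

Next, determine ampicillin minimum inhibitory concentrations using the early reporters FlgE-Bla and FliK-Bla in rodless cells. Most pore mutants score low, though some look normal. Finally, if separate cultures keep giving you one allele, test whether it is recessive. If so, cover that gene too and select afresh.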